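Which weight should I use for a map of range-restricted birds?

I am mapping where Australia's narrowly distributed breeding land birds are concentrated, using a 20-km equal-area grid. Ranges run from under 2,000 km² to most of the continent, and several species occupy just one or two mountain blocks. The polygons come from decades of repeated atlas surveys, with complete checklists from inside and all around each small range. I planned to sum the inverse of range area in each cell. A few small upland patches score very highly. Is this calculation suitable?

Best answer: Yes, go ahead with 1/A. Calculate each species' range area A in km², give it that weight in every cell it occupies, and add the weights within cells. Then define centers with a stated cutoff, such as the highest-scoring 10% of land area.

Inverse area causes trouble in poorly collected groups, where many ranges are merely circles drawn around one or two specimens. Those circles usually understate the real range, so the species get enormous weights and collecting sites show up as hotspots. Such data call for damping, for example with 1/(A + 60,000 km²) as a first try.

Your small ranges, however, are surrounded by repeated complete checklists. People have looked beyond the edges and have not found the birds, so a small polygon means a small range. Adding a large constant would give a species occupying 2,000 km² nearly the same weight as one occupying 10,000 km², discarding a real fivefold difference. You can read those upland peaks as concentrations of restricted birds.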